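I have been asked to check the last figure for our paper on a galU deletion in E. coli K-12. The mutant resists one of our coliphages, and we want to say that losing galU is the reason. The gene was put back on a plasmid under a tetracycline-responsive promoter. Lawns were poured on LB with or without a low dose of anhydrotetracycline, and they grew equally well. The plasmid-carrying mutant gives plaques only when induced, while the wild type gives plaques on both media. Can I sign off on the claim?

I will sign off and report this as ordinary complementation. I would hesitate if we had induced with arabinose or another sugar, because a sugar can reverse the phenotype of a sugar-metabolism mutant by itself, even with no known bypass. Rescue on induction would then prove little until the empty-vector mutant had received the same sugar. But our inducer is anhydrotetracycline, so both plates offer the same sugars, and the lawns are healthy. The usual reading holds, and I will write that expressing galU restores susceptibility.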